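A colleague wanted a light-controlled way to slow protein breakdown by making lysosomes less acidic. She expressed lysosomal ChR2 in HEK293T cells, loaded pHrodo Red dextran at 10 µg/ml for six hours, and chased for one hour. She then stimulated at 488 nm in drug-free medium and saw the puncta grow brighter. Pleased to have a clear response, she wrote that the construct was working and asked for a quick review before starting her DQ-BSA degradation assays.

Replace ChR2 with lysosomal NpHR3.0 before running the assays. Her response points the wrong way for her purpose, because pHrodo brightens as pH falls. This is expected: despite conducting protons, ChR2 acidifies these lysosomes while V-ATPase is active, and it increases DQ-BSA degradation. She can check the pump's involvement by repeating with bafilomycin A1, which should reverse the pH change.

For a drug-free rise in pH, she should coexpress the mCherry-tagged NpHR3.0 chloride pump with lysosomal pHluorin, stimulate at 594 nm, and image with dim 488 nm light. With this reporter, brightening does mean alkalinisation, and it should develop over one to three minutes. She should plot background-subtracted fluorescence relative to baseline, choosing the lowest effective power at which equally illuminated tag-and-reporter controls remain flat.

For longer assays, she can start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which cells tolerate for six hours. Degradation should fall. The evidence is thin and does not establish how long the pH shift persists, so she should recheck pHluorin late in the run.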